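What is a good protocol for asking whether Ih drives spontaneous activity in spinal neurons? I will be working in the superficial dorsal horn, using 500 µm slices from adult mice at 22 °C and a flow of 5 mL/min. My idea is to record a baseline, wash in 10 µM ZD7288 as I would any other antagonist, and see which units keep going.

Best answer: The most important choice is how long you wait. Allow 90 minutes, because ZD7288 at that concentration can take well over an hour to approach full block in your preparation. After an ordinary 10 to 20 minute wash-in, a unit may look resistant simply because it still has Ih.

Begin with half an hour of 5 µM NBQX plus 20 µM picrotoxin, which is long enough for those drugs. Their last five minutes are your baseline. With both still flowing, apply ZD7288 and measure the rate between 85 and 90 minutes later. Call a unit inhibited if it retains no more than 20% of baseline. About three in four units that survive synaptic blockade should meet that threshold. Don't apply it to stimulated responses, which ZD7288 can enhance.

Losing activity over this period points toward a need for Ih, although rundown or another action of the drug could play a part. Include vehicle recordings on the same schedule to account for rundown, and hold off on calling any unit resistant until the final window.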